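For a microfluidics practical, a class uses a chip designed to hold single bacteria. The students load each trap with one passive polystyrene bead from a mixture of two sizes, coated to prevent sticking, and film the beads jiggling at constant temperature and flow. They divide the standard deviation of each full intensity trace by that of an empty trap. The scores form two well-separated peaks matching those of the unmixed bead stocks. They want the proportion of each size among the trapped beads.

**1. When would full-trace scores mislead?**

They mislead when trapped swimmers alternate between active and slow states, making temporarily slow cells look permanently slow. Sliding windows are then needed to distinguish the two.

**2. Does that concern apply to this sample?**

It does not. These nonsticking beads have fixed sizes and no propulsion, so they have no swimming states to alternate between.

**3. How should the class obtain the proportions?**

They should fit two Gaussians to the existing scores, identify each using the unmixed stocks, and report the weights, resampling beads for uncertainty.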